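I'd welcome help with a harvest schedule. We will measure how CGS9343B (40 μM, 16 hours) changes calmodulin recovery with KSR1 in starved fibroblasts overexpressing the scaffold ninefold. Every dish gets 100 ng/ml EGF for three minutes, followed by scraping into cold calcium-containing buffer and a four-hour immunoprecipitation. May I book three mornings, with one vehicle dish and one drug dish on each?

Before booking, notice that every harvest falls after the cells have begun responding. If a response consists of letting a partner go, the control has already lost what you came to measure, and a drug that stalls the response seems to have added something.

Three minutes is ample for that here. EGF clears calmodulin from KSR1 by one minute, while CGS9343B holds binding near its resting level, which the drug itself doesn't change. Don't expect hours in lysate to erase the gap. You would finish all three mornings with more complex in the antagonist lanes and nothing to show why.

Add a preliminary morning for EGF alone, at 0, 1, 5 and 10 minutes, to verify that release is complete in your hands. Then plate four dishes for each main morning, so that both vehicle and drug have an unstimulated partner. Stagger the additions to keep exposures equal, and precipitate all four together in 1 mM calcium. Compare how far calmodulin per unit of KSR1 falls within each pair. It should fall almost to nothing with vehicle and hardly move with drug.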